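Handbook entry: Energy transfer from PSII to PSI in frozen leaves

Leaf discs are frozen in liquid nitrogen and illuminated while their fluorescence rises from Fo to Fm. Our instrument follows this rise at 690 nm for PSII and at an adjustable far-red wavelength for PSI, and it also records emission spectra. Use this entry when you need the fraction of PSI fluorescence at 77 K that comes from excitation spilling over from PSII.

1. **Measure the Fv/Fm spectrum before choosing a PSI wavelength.** For each species, record R = (Fm − Fo)/Fm at 690 nm and every 10 nm from 730 to 780 nm, together with the Fm spectrum. PSII emission behaves as a long, smooth tail that outlasts the PSI band and mimics spillover. Neither the PSI peak nor a channel beyond 760 nm escapes it.

2. **Prepare every disc alike, including those for the scan.** Use fresh, matched replicates given 30 minutes of weak far-red light before freezing. This induces State 1, which helps reveal the tail, although it also raises spillover relative to State 2.

3. **Detect PSI where R is lowest.** Fv/Fm is about 0.8 for PSII and 0.2 for PSI, so the minimum marks the purest signal. If you cannot scan, use 750 nm.

4. **Fit the remaining PSII share, γ.** Even the minimum is contaminated. Find a, b and RI, the Fv/Fm of pure PSI, by least squares over 730–780 nm:

   γ(λ) = (a + bλ)/Fm(λ)

   R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI

5. **Test the fit, because γ is inferred.** It must reproduce the trough, put RI below every measured R, and keep γ between zero and R(λ)/R690. Repeat with a gently curved, declining tail, expecting γ to move by a few hundredths. Avoid templates from isolated PSII, whose vibronic shoulder suits leaves poorly.

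6. **Calculate spillover as S = [R(λ)/R690 − γ]/(1 − γ).** An ignored 15% share would turn 0.27 into 0.38, so also report S for γ from 0 to 0.20. Intrinsic PSI fluorescence, Fm(λ)·[1 − R(λ)/R690], needs no correction.

This procedure assumes pure PSII emission at 690 nm, wavelength-independent Fv/Fm for each photosystem, and constant intrinsic PSI fluorescence during induction. Evidence is limited to a few flowering plants in State 1, so rescan other material or pretreatments. The numbers do not apply at room temperature.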